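**Counting bacterial outer membrane vesicles by atmospheric SEM**

In fixed *Flavobacterium johnsoniae* imaged in liquid through a silicon nitride window, enhanced, positively charged Nanogold shows outer membranes and filaments clearly but leaves released vesicles indistinct, even in strains that shed heavily. Crisp cells are therefore no assurance that vesicles are showing. Following the gold with a heavy-metal counterstain, modified NCMIR staining, makes vesicles visible and countable, at the cost of an overnight step. This rests on visual comparison, so how many vesicles gold alone misses isn't established.

Why gold shows vesicles poorly is unknown. Osmium stains lipids, so added membrane contrast is a possible explanation for the improvement. Processing artifacts are an unlikely general explanation, since counterstained wild-type cells show almost no vesicles, although extra blebbing of fragile mutant membranes isn't excluded.

**Procedure**

Use the counterstain, steps 3–7, as a whole. These amounts work, but aren't known optima. Use a fume hood, work at room temperature unless stated, and rinse with double-distilled water between labeling, enhancement and staining treatments.

1. Grow cells overnight in liquid medium directly on the window, and process them in place. Fix for 30 minutes in 1% paraformaldehyde and 3.5% glutaraldehyde in 0.1 M phosphate, pH 7.4.
2. Label with 6 µM positively charged 1.4 nm Nanogold for 20 minutes, then gold-enhance for 10 minutes.
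3. Wash with 0.15 M cacodylate containing 2 mM calcium chloride, pH 7.4. Apply 2% osmium tetroxide and 1.5% potassium ferricyanide in that buffer for 20 minutes. (Standard NCMIR staining uses ferrocyanide.)
4. Apply filtered 1% thiocarbohydrazide for 20 minutes.
5. Apply 2% aqueous osmium tetroxide for 30 minutes.
6. Leave in 2% uranyl acetate overnight at 4 °C.
7. Apply 0.4% lead citrate for 2 minutes.
8. Image in glucose solution, a radical scavenger.

**Checks and limits**

Before trusting a low count, image a vesicle-rich strain with and without counterstain, and stain a medium-only blank to recognize precipitates. If vesicles appear only after counterstaining and the blank is clean, don't count with gold alone. If the blank contains particles, or neither stain shows vesicles, check by negative-stain TEM.

Report vesicles per cell and per area. Only material that stays near the window is visible, so counts don't measure total release.

It isn't established whether other species behave alike, or whether the counterstain reveals vesicles without gold. Run the comparison whatever your organism.

Gold alone suffices for cell outlines and filaments. To count vesicles, add the full counterstain.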